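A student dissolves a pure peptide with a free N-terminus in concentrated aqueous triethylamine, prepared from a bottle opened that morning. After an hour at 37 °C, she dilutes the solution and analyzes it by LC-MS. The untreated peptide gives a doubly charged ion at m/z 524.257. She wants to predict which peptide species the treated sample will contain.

**1. Why is the usual prediction, unchanged peptide alone, unsafe?**

It ignores impurities. Even fresh or distilled triethylamine can contain acetaldehyde, which forms an N-terminal Schiff base.

**2. What should she look for?**

She should seek both the parent and a +26.016 Da adduct, at m/z 524.257 + 26.016/2 = 537.265. The adduct's b ions shift, while its y ions do not. Its abundance must be measured.

**3. How can she prevent it?**

She should add n-propylamine at 7–9 mol% of the triethylamine, then wait 20 minutes at room temperature before introducing peptide.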